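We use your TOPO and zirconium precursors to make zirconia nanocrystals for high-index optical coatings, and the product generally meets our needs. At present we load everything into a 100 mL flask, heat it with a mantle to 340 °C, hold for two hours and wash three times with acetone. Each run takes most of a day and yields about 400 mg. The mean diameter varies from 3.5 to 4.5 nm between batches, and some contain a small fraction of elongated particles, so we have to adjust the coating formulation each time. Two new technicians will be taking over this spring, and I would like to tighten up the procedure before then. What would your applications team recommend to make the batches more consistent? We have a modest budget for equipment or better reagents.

Spend first on a ramping PID controller with a glass-sheathed thermocouple in the liquid, since variable heating is the likeliest cause of size drift. Fix the ramp (about 10 °C/min), probe depth and stirring, and time the hold from 340 °C.

- Reserve one lot of 99% TOPO, or recrystallize it from acetonitrile. Acidic impurities can promote elongation and show up by phosphorus NMR.
- Degas the TOPO under vacuum at 110 °C for an hour before adding the precursors under argon.
- Store preweighed precursors under inert gas, because hydrolysis changes their effective ratio.

Have each technician run three batches from a checklist, comparing sizes with a retained reference. If variation persists, replace the alkoxide, then consider blending batches so you only formulate once.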